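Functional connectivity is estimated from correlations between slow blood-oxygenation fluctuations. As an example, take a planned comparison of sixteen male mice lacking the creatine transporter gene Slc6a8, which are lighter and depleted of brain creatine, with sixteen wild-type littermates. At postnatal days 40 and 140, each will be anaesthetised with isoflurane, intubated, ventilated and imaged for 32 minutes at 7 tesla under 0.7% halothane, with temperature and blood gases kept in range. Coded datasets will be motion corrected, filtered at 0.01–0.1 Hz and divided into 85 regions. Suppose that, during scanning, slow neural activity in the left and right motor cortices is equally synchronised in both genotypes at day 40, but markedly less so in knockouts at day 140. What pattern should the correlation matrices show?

The signal begins as slow neural activity, and here halothane could matter if it sedated knockouts more deeply. However, the stated synchrony is what occurs during scanning, so any anaesthetic influence on it is already included. Different sensitivity could affect why the genotypes differ, but would not remove that difference from the matrices.

Neural activity must next become changes in blood flow and deoxyhaemoglobin. Creatine depletion could alter energy buffering and thus the size or timing of this response. Correlation is insensitive to amplitude itself, though, and a delay shared by both hemispheres largely cancels. To create a false deficit at day 40, the response would have to weaken enough for noise to take over, while hiding the day 140 deficit would require a strong shared vascular fluctuation in knockouts. Neither is indicated, and light anaesthesia with controlled ventilation, blood gases and temperature limits such disturbances.

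The remaining steps discard little that matters. Motion correction removes displacement, the 0.01–0.1 Hz filter retains the slow fluctuations of interest, and regional averaging suppresses voxel noise. A somewhat smaller knockout brain could blur regional boundaries, but the motor cortices are large enough for this to be minor after registration.

The matrices should therefore show similar left–right motor correlations in both genotypes at day 40 and a clearly lower correlation in knockouts at day 140. This will appear in the entries linking the two motor cortices, as a genotype-by-age interaction. The supposition makes no prediction for the other region pairs.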